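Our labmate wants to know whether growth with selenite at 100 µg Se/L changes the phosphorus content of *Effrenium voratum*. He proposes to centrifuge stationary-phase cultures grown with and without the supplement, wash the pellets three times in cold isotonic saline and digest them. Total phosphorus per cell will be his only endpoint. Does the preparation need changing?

His preparation is right. Plain saline is an issue when selenite is measured in extracts of these cells, because it leaves more than washing with 25 mM phosphate does, making the apparent internal amount depend on the wash. He is measuring only phosphorus, so residual selenite is no part of his result. Adding phosphate would in fact contaminate the pellets with the very element he wants to quantify. He should keep his three phosphate-free washes, count the recovered cells and digest them as planned.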